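When you screen in an RNAi-enhanced C. elegans strain, you usually expect hits to keep their direction in wild type and merely weaken. Many do weaken, but some reverse direction. Treat these as a separate class before dismissing them as noise.

Reversals occur between eri-1(mg366) and N2 when you use feeding RNAi and measure Nile red in the lysosome-related organelles of day 1 adults. Knockdowns of obr-2 and daf-9 lower the signal in N2 and several mutant backgrounds, yet raise it in eri-1. Knockdown of elt-2 also reverses, and raises the signal about threefold in N2. Whether reversals extend to other alleles, enhanced strains or readouts isn't established, so don't assume that direction carries over there either.

One guess at the cause is that RNAi in eri-1 depletes the target more deeply or reaches normally resistant tissues, such as neurons. Differences between runs, or eri-1's own physiology, could instead be responsible. The first three steps are useful whichever explanation is right.

1. Start by retesting your hits in wild type, using four biological replicates. Plot each strain's log fold change from its own vector control against the other's, and keep the clones that change sign. The retest is working if replicates agree well enough to separate weakened hits from reversed ones.

2. Check the reversed clones in both strains side by side, using the same bacterial cultures and stage-matched animals. Include empty vector and a positive control, such as pgp-2 RNAi, which lowers this Nile red signal.

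3. Inspect the animals for developmental arrest or gut damage. If the reversal persists in healthy animals, use a mutant allele or rescue to confirm which direction reflects loss of gene function in the whole animal.

4. Only then investigate the cause. The first thing to try, though it is unproven for these reversals, is to dilute the RNAi bacteria and then compare gut-specific with neuron-specific knockdown. If dilution switches eri-1 to the wild-type direction, RNAi strength matters, but either shallower knockdown or reaching fewer tissues could explain the switch. Opposite effects in gut and neurons point to the tissues reached.

For hits that keep their direction and simply weaken, the usual reading of the enhanced strain as a more sensitive assay still serves. If a reversal disappears side by side, set it aside as a likely run effect. If it persists in healthy animals, keep the gene, report its direction in each strain, and let the mutant or rescue decide whether you call it a positive or negative regulator overall.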